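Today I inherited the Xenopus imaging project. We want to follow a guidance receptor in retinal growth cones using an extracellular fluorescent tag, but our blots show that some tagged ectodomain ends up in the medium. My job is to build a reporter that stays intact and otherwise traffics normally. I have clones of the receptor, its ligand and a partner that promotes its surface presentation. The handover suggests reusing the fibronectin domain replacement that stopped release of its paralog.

The reporter needs two properties, and the paralog guarantees neither. Fly Robo3 is my warning: given the Frazzled domains that protect Robo1, it still gets cut and stops responding to its surface-promoting partner, RPTP69d. That evidence is confined to a single chimera in culture, so I must test our protein myself. Otherwise I might film abnormal trafficking while still losing the tag.

First I'll add a different cytoplasmic tag, recover the membrane-bound fragment and have its new terminus identified by mass spectrometry. Then I'll design a few short deletions and same-length replacements there, leaving the folded domains alone if possible.

With expression matched to wild type, I want fragment / (fragment + full-length) clearly down and less ectodomain in the medium. Equally important, both ligand and partner must still co-immunoprecipitate. I'll also divide biotinylated surface receptor by input, with and without partner, and look for the usual increase. A bright membrane won't tell me that regulation survived.

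Only variants meeting every requirement go into embryos, where I'll recheck cleavage in retinal extracts.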